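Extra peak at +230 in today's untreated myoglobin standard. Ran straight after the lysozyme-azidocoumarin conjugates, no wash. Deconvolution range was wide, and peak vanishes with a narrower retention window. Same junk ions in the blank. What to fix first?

Fix the carryover first, by washing the column and injector, and then tighten the processing. The same ions appear in the blank and the peak depends on the retention window, so this is very likely background being deconvoluted into a false mass. Nothing here suggests that the myoglobin is modified.

1. Run two or three fast gradient cycles up to 90 to 95% acetonitrile with 0.1% formic acid, adding an isopropanol-rich wash if the column allows. Cycling clears protein better than one long hold. Wash the needle and loop too, since dye conjugates tend to stick.

2. Inject two or three blanks and follow the extracted junk ions. A steady decline means carryover. If they persist, run the gradient without an injection. Ions that disappear implicate the injector or blank vial, while ions that remain implicate the column, solvents or source. For a constant background across the run, make fresh mobile phases and then clean the source.

3. Reprocess today's data across the myoglobin peak only, with adjacent background subtracted. Use the m/z region containing its charge envelope, roughly 700 to 1,800, and an output range of about 16 to 18 kDa. Check once with a range that includes 14 to 16 kDa as well, since leftover lysozyme can be forced into a false mass when its true mass is excluded.

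4. Rerun a fresh standard. Under denaturing conditions, horse apomyoglobin should give about 16,951.5 Da. If so, and the blank is clean, carry on with your samples.

A narrow window can also hide a real species that elutes slightly later, so look at the raw spectrum once. A real +230 adduct would have its own consecutive charge series, about 11.5 m/z above myoglobin at 20+, and would be absent from the blank. Only that would justify suspecting the stock.

For future queues, put the standard first and a wash and blank after the conjugates. Check today's conjugate spectra for the same ions before trusting their labeling ratios.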